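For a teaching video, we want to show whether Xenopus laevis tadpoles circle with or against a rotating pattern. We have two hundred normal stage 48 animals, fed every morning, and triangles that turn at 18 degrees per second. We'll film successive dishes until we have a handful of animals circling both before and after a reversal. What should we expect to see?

**Best answer.** This response takes movement as well as sight, and any test with a second requirement can leave capable subjects uncounted. Some of your tadpoles may well sit still, probably because they are full. Anyone estimating the proportion that can see should withhold food for about 24 hours, since idle animals would lower the score or reduce the sample.

But you are asking only which way the swimmers go. A stationary tadpole adds nothing to either direction, and you need just a handful out of two hundred. Even many idle animals would cost you only some filming time.

Expect most of those that circle to travel with the triangles, and to change direction after the reversal. Keep your normal feeding routine, put three to five in each dish, and allow 15 minutes for each direction.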